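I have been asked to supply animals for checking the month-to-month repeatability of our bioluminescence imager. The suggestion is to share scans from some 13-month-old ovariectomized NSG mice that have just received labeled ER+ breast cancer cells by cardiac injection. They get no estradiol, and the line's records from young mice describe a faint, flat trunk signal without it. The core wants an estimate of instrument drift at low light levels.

First I must replace these mice with a stable light standard, because their signal may really grow. Old hosts can sustain ER+ metastases in trunk and brain without added estradiol, even after losing their ovaries. Flat traces in young animals do not establish a permanent trait of the line, and I could mistake cancer progression for drift.

I will also advise the owner to prepare for substantial systemic disease and set humane endpoints accordingly. Evidence across lines is limited, so we will check with serial head and trunk scans, then examine organs.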